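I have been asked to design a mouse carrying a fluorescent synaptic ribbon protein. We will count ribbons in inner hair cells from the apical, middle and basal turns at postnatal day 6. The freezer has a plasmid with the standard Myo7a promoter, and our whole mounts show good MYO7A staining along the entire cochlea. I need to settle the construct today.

Most people would start with the Myo7a plasmid, so is there a reason not to? It causes trouble when basal or all outer hair cells must express, because it follows only the canonical isoform, which fades toward the base in those cells. That would call for another promoter. Our counts, however, are in inner hair cells, where the canonical isoform dominates and this promoter is strong. Some labeling of apical outer hair cells won't affect them. I'll clone into the plasmid we have and screen the lines at day 6 as usual.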